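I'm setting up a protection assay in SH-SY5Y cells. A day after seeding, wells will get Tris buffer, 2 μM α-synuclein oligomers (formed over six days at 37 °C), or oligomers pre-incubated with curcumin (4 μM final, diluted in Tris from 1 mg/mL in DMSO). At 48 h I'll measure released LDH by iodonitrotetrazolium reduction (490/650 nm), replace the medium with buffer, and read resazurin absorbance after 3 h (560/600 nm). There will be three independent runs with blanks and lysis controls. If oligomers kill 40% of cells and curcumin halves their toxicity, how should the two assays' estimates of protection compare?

Curcumin is coloured and arrives in DMSO, so it is worth working out how much of each reaches the cells. Your stock is about 2.7 mM, making 4 μM a roughly 680-fold dilution with 0.15% DMSO. SH-SY5Y cells generally tolerate that, and the curcumin is below its usual toxic range. Its absorbance peaks near 425 nm, and the tail at 490 nm should contribute roughly a hundredth or two at most, which is small beside the LDH signal from 40% cell death. It absorbs negligibly at 560 and 600 nm, and you replace the medium before that reading anyway. Neither dye nor solvent should appreciably distort the result.

**The assays should agree, each showing about 50% protection.** Scaled between the buffer and lysis controls, LDH cytotoxicity should fall from about 40% to 20%, while resazurin viability should rise from about 60% to 80%. Protection is then (40 − 20)/40 by LDH and (80 − 60)/(100 − 60) by resazurin, with ordinary scatter across your three runs.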